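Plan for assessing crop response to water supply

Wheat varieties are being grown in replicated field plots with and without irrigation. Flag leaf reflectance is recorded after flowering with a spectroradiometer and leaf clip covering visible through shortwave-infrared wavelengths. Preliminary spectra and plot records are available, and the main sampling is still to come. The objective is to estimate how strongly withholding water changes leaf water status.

The customary analysis pools scans regardless of leaf surface, which can confuse orientation with drought. Lower surfaces return more near-infrared light and less around 1600 nm, and so appear wetter on indices opposing those bands. Strong absorption at 1400 and 1900 nm instead favors the upper surface, suggesting that the 1600 nm difference arises from structure or composition.

We will therefore record both surfaces of each leaf in all treatments and use the mean difference spectrum to anticipate bias. Each index will be tested for surface, treatment and their interaction in a mixed model, with leaves nested within plots. No constant correction will be assumed, since the gap may depend on irrigation.

Equivalent water thickness from a PROSPECT model fit will be the main outcome, provided it detects treatment without a surface effect. Affected indices will be reported for the upper surface alone, to ease canopy comparisons. Because these expectations rest on limited durum evidence, a subsample will be validated against water mass lost on drying per unit leaf area.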